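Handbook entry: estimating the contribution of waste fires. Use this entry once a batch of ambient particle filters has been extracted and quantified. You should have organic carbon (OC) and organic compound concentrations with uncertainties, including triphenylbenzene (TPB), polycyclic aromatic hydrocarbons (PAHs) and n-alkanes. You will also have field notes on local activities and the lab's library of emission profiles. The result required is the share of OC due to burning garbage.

1. Include natural gas or LPG in the base chemical mass balance wherever it is burned locally. Although it lacks a unique tracer, its PAHs otherwise pass to other sources. Dropping a percent or two of gas OC can add about half to garbage.
2. Judge small sources by their share of each marker: marker-to-OC ratio × source OC ÷ measured concentration. Omission is reasonable when every share is small.
3. Fit TPB with PAHs and odd and even n-alkanes, then read the modified pseudo-inverse normalized matrix, because shared species can outweigh TPB.
4. Check collinearity, since brick kilns can resemble biomass burning. State that any excluded source's OC may be reassigned or unapportioned.
5. Rerun with only gas removed and compare all sources. R² and χ² may hardly move, so also weigh fuel knowledge and residuals, especially overpredicted TPB. Unapportioned OC can shrink through misassignment.
6. Exchange garbage and biomass profiles singly, because either can shift results substantially.
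7. Report the base value and your own sensitivity range. The rough size above rests on too little evidence to serve as a correction.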